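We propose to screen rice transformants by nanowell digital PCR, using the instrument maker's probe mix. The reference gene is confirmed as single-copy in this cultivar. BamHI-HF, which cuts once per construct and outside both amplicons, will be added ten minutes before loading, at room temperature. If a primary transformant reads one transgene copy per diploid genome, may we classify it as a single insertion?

Reviewer's comment. A duplicated reference would be the usual objection, but you have excluded that.

What remains is a digestion inferred solely from the addition of enzyme, in a solution and at a temperature that weren't selected for it. Wherever treatment is assumed in this way, untreated material can pass for treated. An intact tandem insertion would fill one nanowell just as a lone copy does, so you could select the very lines that you meant to reject.

In QX200 EvaGreen Supermix, BamHI-HF barely cuts at room temperature but works at 37 °C. That evidence is narrow and the mechanism unknown, so for your mix it is only a suspicion. Settle it by incubating about 140 ng of DNA with 5.5 U in 22 µL of your mix, both as proposed and for 15 minutes at 37 °C. Compare these on a gel with uncut DNA and a standard-buffer digest. Choose a condition resembling the latter, and require agreement with predigested DNA before calling any line single-copy.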